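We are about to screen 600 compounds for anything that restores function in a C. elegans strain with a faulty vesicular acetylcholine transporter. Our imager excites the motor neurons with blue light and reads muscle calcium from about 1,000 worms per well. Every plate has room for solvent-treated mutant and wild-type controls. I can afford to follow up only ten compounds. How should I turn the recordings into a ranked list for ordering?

The natural first move is to rank compounds by how much they raise the calcium peak. However, a loading mutant may already peak normally, probably because its muscle is more excitable, leaving you no gap to rescue. Its defect should show as earlier fatigue.

Record a baseline and illuminate for about 120 seconds. Subtract the blue-light offset and check that worms raised without retinal stay flat. Divide each well's ΔF trace by its own maximum, then average a late stretch to get an index, I. Try 90–120 seconds, adjust for the best separation of pilot controls relative to scatter, and lock the window.

Rank by rescue = (I treated mutant − I solvent mutant)/(I solvent wild type − I solvent mutant). Zero means no effect and one means wild-type behaviour. Keep compounds that move toward wild type by, say, three standard deviations of the solvent mutant wells, reproducibly across three independent replicates. Flag small or delayed peaks, which can imitate rescue after normalisation. Both index and threshold are untested, so validate them on fresh controls before screening.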